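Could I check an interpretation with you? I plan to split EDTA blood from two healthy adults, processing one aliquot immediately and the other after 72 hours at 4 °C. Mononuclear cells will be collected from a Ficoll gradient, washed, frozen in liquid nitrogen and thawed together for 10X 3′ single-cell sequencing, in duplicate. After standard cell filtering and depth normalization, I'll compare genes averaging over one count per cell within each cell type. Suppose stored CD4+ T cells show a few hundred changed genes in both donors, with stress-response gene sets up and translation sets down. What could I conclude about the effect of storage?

The obvious reading is that storage changed these cells, since each donor has a matched control and both arms share the freezing and thawing. Could red cells carried over from the older blood mimic that? They contain little RNA, mostly globin, so any stuck to T cells would mainly add HBB and HBA counts. After normalization, that would dilute other genes slightly and evenly, without selectively raising stress genes and lowering translation genes. Washing and freezing also remove many red cells. So your reading holds: in these two donors, 72 hours at 4 °C shifted the recovered CD4+ T cells towards higher stress-response and lower translation-related expression.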